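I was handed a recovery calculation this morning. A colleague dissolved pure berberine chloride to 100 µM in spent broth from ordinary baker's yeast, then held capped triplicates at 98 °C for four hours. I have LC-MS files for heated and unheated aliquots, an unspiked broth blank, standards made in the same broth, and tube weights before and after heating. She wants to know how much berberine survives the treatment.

The alkaloid went into these tubes as pure berberine, which is already the fully oxidized product. Ordinary baker's yeast makes no canadine, so there is no precursor feeding that peak.

I paused because four hours at 98 °C would be too early to judge a broth containing canadine or tetrahydropalmatine. Those substrates vanish at the first step of a four-electron oxidation, and product keeps forming for many more hours, probably from partly oxidized intermediates. In that case I would heat until product levelled off before calling anything lost. Here nothing is on its way to becoming berberine, so a normal before-and-after comparison answers her question.

1. I will inspect the unspiked blank for anything that interferes at berberine's retention time.

2. I will fit the calibration from the broth standards and confirm that it covers all the samples at the dilution injected.

3. I will compare the tube weights. A leaking cap would concentrate the sample and could hide a loss, so any evaporation needs correcting.

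4. I will convert peak areas to concentrations and calculate percent recovery as 100 × heated mean / unheated mean. Using the measured unheated value allows for any error in making up the nominal 100 µM.

5. I will calculate loss as 100 minus recovery and estimate its uncertainty from the replicates. If the difference is within that uncertainty, I will report no detectable loss.

If there is a clear drop, I will report it as berberine lost during treatment. These data alone will not distinguish breakdown from precipitation or sticking to the tube, so I will leave the mechanism open.

She asked about four hours, and she sampled at four hours. I have no reason to request a longer incubation, and I can finish the job today with the files I have.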